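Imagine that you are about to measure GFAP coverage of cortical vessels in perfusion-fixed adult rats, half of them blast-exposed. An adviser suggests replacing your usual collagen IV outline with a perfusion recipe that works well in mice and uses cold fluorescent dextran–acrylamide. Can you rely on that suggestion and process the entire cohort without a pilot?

No. Coverage equals GFAP-associated outline divided by total outline, so a label must protect both quantities. Collagen IV compromises the outline: in cortex prepared like yours, injured or healthy, it very often fades along GFAP-rich segments, even with pepsin. Replacements can fail too. In mice, tomato lectin loses outline, while fluorescent gelatin loses GFAP signal. Your cast satisfies both requirements in mice but remains unproven in rats.

Two checks follow: compare the cast with a continuous endothelial stain, and compare GFAP with conventionally fixed rat tissue. Commit the cohort when both pass.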